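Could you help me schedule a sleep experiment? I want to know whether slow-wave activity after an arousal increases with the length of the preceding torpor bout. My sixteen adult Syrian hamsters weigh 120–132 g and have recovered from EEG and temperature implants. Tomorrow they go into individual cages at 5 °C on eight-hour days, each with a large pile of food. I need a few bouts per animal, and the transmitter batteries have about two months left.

Your batteries will probably expire first, as abundant food delays hibernation to roughly three months. Provided underfeeding will not confound your EEG question, get approval to ration in the cold. Allow three normally fed cold weeks, which seem important for sustained cycling, and maintain 115–135 g. Then take away stored food and offer 10 g, next day 5 g, and thereafter 3 g daily, always with water. Torpor should begin about ten days into rationing. Verify this single-laboratory estimate on your temperature traces, check breathing daily, and agree on rescue limits beforehand.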